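In mice given a sedating drug, piezoelectric scoring, which infers sleep from movement and breathing, can overstate sleep more than it does under another sleep drug, especially in the dark phase. If you match doses on piezo sleep and outcomes differ, you may wrongly rule out sleep duration as the cause.

The larger overestimate occurs with a high dose of the antihistamine doxepin (35 mg/kg) given at lights-on to amyloid-model mice. Its 24-hour piezo gain matches that of the orexin antagonist lemborexant (30 mg/kg), yet only lemborexant detectably increases NREM sleep on EEG/EMG. Doxepin does add real sleep at some hours.

One possible explanation is that sedation produces quiet wakefulness, which the classifier counts as sleep. Alternatively, treatment order or recording conditions may account for part of the gap. The same bias shouldn't be assumed for other antihistamines, lower doses or other classifiers. The principle, however, is general: equal readings on an indirect measure imply equal effects only if its errors are equal across treatments.

When your conclusion hangs on matched sleep, validate with EEG/EMG. This exposes uneven overestimates and separates sleep stages, at the cost of surgery, 5 days of recovery and manual scoring.

1. Record an implanted subset under vehicle and each drug at your own doses and dosing time, for 3 days each, with a washout long enough to clear each drug (3 days is a starting point). Balance the order and record piezo simultaneously.
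2. Score wake, NREM and REM in 10-second epochs, and summarize by hour and by light and dark phase.
3. Calculate bias as piezo sleep minus EEG sleep for each animal, treatment and phase. Keep the match only if the confidence interval excludes between-drug differences in EEG sleep that are substantial relative to the sleep gain.
4. If the drugs differ substantially, first try adjusting doses by EEG, then recheck. If the estimate is imprecise, add animals or report the match as unconfirmed.

Piezo alone is appropriate for screening candidates that EEG will later confirm. Its error also does not affect doses already matched by EEG/EMG, or the question of whether a drug changes an outcome such as plaque burden relative to vehicle.

If you intend to claim that sleep duration cannot explain a difference between drugs, confirm the match by EEG/EMG first. Otherwise, report "piezo-estimated sleep" and leave duration open as an explanation.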